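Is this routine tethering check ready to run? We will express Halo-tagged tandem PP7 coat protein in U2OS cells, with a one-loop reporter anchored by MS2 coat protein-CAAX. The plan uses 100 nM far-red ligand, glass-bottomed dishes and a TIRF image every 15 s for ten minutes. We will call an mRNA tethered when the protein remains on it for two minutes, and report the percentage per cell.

Not until you examine the spacing of those images, which assumes that little happens between them. Any process that reverses within the sampling interval can pass unnoticed and be put in the wrong class.

People classifying stimulus-induced genes run into this. Blocking protein synthesis holds some transcripts back at first, but they later recover, probably through stress responses and missing repressors. Measured late, they are labelled as needing no new protein.

In your movie, the hidden reversal is a protein binding and leaving. Most visits will fall between frames, and the two-minute rule will classify functional mRNAs as untethered.

This protein's nanomolar Kd is a poor guide to its behaviour in U2OS cells, where a stay on one loop averages about 3.6 s and is followed by others. Keep your labelling, but image every 2 s for 5 min, exposing the protein for 500 ms. Score an mRNA as positive if it colocalises for 8 s at least once. Expect about 50% positives with one loop and almost none without it. If you also want dwell times, record separate, sparsely labelled movies at 0.3 s per frame, without the 8 s filter.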